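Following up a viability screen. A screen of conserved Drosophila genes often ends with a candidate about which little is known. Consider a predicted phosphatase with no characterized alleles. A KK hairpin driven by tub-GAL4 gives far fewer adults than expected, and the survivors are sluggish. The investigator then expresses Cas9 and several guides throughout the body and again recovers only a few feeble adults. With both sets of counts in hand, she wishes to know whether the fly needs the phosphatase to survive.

Make a germline null and examine it before calling the gene essential. Death and feebleness are the common end of many unrelated injuries. An off-target effect of a hairpin can therefore resemble damage from Cas9 cutting, even when the intended gene is dispensable and unrelated guides are harmless. The frequency of such coincidences is unknown, although agreement on a distinctive phenotype is probably safer.

Begin by grading the knockdown. Use 25°C, 29°C, and 29°C with Dicer-2, with hairpins against dispensable genes in parallel. Stronger conditions encourage nonspecific sickness, so distrust effects that need the strongest one or recur across targets.

Next, move the cutting into the germline by crossing the multi-guide line to nos-GAL4 with UAS-Cas9. With four guides, a few dozen founders may suffice. Confirm by sequencing that two independent alleles lose essential coding sequence and shift the frame, and inspect the locus for a surrounding gene that cutting might disrupt.

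The central experiment is to raise trans-heterozygous or hemizygous nulls at the temperature used for knockdown. Invert the vials before adults emerge, or immobile flies will vanish into the medium and be recorded as earlier deaths. Judge the counts against Mendelian expectations and control crosses. Nulls that reproduce the phenotype justify a claim of requirement, preferably with rescue.

Healthy nulls leave two main explanations, which are separated by repeating the knockdown in null and wild-type backgrounds. If mutants have compensated for the loss, they should resist the hairpin. If it still kills them, it acts through something other than the missing gene. Divide the knockdown-to-sibling ratio in nulls by that in wild types to obtain an odds ratio. For 95% limits, multiply and divide it by exp(1.96 × SE), where SE is the square root of the summed reciprocals of the four counts. Limits above one indicate protection. Each reagent needs its own test.

Pending nulls or convincing rescue, attribute the lethality to the reagents and describe the requirement as unconfirmed.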